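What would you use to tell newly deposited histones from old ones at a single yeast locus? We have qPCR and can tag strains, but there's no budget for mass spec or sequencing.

I'd use recombination-induced tag exchange (RITE) with ChIP-qPCR. Estradiol-activated Cre swaps the tag on an endogenous H3 gene, for example from HA to T7, so old and new histones carry different epitopes under the native promoter.

Tag HHT2, ideally in a strain lacking the other H3/H4 gene pair, and induce with about 1 µM β-estradiol. Recombination takes hours, so a common approach is to switch overnight in starved cells and then release them. ChIP both tags at each time point, and compare the new-to-old ratio at your locus with a high-turnover promoter and a quiet gene body. Check switching efficiency by plating for loss of the cassette marker, and include an uninduced sample because Cre can leak.

There are two good alternatives:

- Galactose-inducible tagged H3 is easier to build and better for fast kinetics. Grow in raffinose, add 2% galactose, and sample every 15 to 30 minutes, normalising to total H3. It does overexpress the histone, and it conflicts with other galactose-driven constructs.
- H3K56ac ChIP needs no tagging, but it is only a proxy for new H3 and needs an rtt109 deletion control. At a repaired break, sirtuins may erase the mark before it accumulates, so if that is your locus, compare cultures with and without the inhibitor nicotinamide (25 mM), alongside an uncut site.

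Unless you want replication-coupled deposition, hold cells in G1 with alpha factor, preferably in a bar1 strain, because S phase puts new histones everywhere.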